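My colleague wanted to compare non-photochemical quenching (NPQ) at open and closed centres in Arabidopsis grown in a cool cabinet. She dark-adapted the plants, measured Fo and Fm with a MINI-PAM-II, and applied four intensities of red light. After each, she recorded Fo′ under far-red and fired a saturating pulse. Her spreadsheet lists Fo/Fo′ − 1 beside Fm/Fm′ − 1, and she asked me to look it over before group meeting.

The open-centre column is not ready to present. It needs rescaling, and it assumes that Fo and Fo′ were excited by the same measuring light. On this model, the built-in far-red can raise that light slightly. The true drop from Fo to Fo′ is so small that a rise of a couple of percent can conceal a large share of it. I recommend the following revision.

First, clamp an inert fluorescent standard at the original settings and find g, the signal with far-red divided by the signal without it. A leaf will not serve, because far-red changes its centre closure. Check a non-fluorescent blank for additive offsets too. Divide all far-red readings by g, unless there is no effect.

Second, subtract a constant photosystem I signal from every reading, since leaving it in also depresses NPQ. Measure it for this detection band, or try several values around 30% of Fo.

Third, calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1. The missing multiplier accounts for competition from photochemistry, and without it her values for healthy leaves are at least five times too low.

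Fourth, check whether quenching relaxed while the centres reopened. She should keep the dark adaptation and red steps, which avoid chloroplast movement. After about ten seconds of far-red for Fo′, she should record F′ just before a pulse and Fm′ during it, repeating every 30 seconds through five minutes of recovery.

Finally, regress corrected Fm/F′ − 1 on NPQclosed, excluding readings under actinic light because centres must be almost fully and equally open. Each open reading precedes its partner by under a second, so relaxation cannot explain weaker open quenching. The slope should match NPQopen/NPQclosed, with an intercept near Fm/Fo − 1. Each leaf needs its own fit, as photoinhibition and state transitions can move the intercept.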